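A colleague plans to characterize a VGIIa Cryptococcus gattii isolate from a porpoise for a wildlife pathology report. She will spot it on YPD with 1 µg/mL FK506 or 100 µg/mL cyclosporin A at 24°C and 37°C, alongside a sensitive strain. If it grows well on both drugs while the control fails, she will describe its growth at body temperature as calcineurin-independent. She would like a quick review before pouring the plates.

Most people would start with these two inhibitors, since they use different binding proteins and seem to confirm each other. Her control, however, shows only that they work in the control. VGIIa includes a strain that both drugs inhibit modestly on agar at 37°C, but that is clearly impaired by deletion of the calcineurin catalytic subunit. The mismatch is less evident for cyclosporin A. Her rule would misclassify that strain, and it could misclassify this one.

She should add two independent deletion mutants of the porpoise isolate and two of the control, spotted in fivefold dilutions beside their parents and read at 48 hours. She should also follow triplicate shaken YPD cultures from 0.2 OD600/mL for 96 hours at both temperatures. Plates alone give a partial picture: the known strain's mutants fare better than other C. gattii calcineurin mutants on agar at 37°C, but about as badly in broth.

I recommend approving the plan with these additions. Until both comparisons are finished, the report should call any such isolate "inhibitor-tolerant."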